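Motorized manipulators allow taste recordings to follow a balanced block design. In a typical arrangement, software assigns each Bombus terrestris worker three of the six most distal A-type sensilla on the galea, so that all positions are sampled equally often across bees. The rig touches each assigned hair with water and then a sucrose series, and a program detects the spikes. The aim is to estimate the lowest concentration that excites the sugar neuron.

Balancing positions does not cancel an error that runs in one direction. Sensilla 4–6, numbered from the tip, fire more to water than sensilla 1–3, and sorting has not distinguished this activity from that of the main sugar neuron. Solutes suppress it, so the blank can overstate the background present during a sugar contact by nearly the whole water response. Neither subtraction nor an additive position effect follows this change, and equal allocation exposes half the recordings to it.

Program the rig to visit sensilla 1, 2 and 3 in every bee, and omit any completed recordings of the others from the threshold analysis. Allow at least three minutes between contacts, and count main-neuron spikes from 0.1 to 1.1 seconds after the artifact. Fit concentration as a factor, with random intercepts for bees and their individual hairs. Give the lowest concentration that significantly exceeds water in adjusted comparisons, plus the level below.

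The positional difference is sparsely documented. Verify it with a water-only pass over all six sensilla before fixing the program.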